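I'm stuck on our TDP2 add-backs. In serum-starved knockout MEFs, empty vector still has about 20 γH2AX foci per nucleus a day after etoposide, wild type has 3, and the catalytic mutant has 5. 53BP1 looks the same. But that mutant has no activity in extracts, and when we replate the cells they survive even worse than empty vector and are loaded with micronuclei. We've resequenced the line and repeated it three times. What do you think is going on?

My best bet is that the breaks are still there and the mutant has stopped them from showing as foci. γH2AX and 53BP1 share a signalling pathway, so they can clear together without repair and make the worst line look rescued. Inactive TDP2 may sit on the blocked ends, obstructing both the processing that triggers signalling and backup repair by nucleases such as MRE11. That would explain survival worse than empty vector, with micronuclei once the cells divide, though it is a hypothesis to test.

The next possibility is that the mutant diverts ends into inaccurate joining, so the foci really resolve but leave rearrangements. Less likely, the most damaged cells detach before fixation, which cell counts will reveal.

Measure breaks directly in all three starved lines by neutral comet with proteinase K or by pulsed-field gel, sampling untreated cells and 0, 2 and 24 hours after washout. Rank the lines by breaks remaining above untreated levels. You may need more etoposide, so stain foci at the same dose and times. Persistent breaks without foci support masking, which you can confirm by counting fragments in the arrested cells after premature chromosome condensation. If breaks disappear, look at first-division spreads, where dicentrics and exchanges indicate misjoining, while mostly unjoined fragments suggest breaks below your detection limit.

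Also give etoposide-treated mutant cells 1 to 2 Gy and stain at 30 minutes. Normal new foci would rule out a general signalling defect. Finally, compare TDP2 levels with endogenous, since overexpression could drive the obstruction. If lowering expression or adding a DNA-binding mutation brings the foci back, you have a good case for end blocking.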